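Nitrite keeps climbing in a culture of ammonia-oxidising archaea even after the cells have stopped multiplying. This can happen when they get extra ammonium without extra pyruvate, probably because the pyruvate that mops up their peroxide runs out. There is fuel to spare, and still the harvest falls short.

My other reading concerned bacteria from mouse feces. Kept in diluted fecal liquid, they take up almost none of a marker for DNA replication, probably because the liquid is too poor. With half rich broth, they label well. In both cases, the number obtained reflects the medium as much as the organism.

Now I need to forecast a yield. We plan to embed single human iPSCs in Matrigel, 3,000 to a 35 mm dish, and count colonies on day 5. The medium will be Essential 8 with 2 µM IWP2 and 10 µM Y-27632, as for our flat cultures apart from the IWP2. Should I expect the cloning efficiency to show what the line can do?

I'm carrying a lean formula into a harsher setting and assuming that it still suffices. When needs outrun a minor ingredient, having plenty of the major ones doesn't help. Essential 8 covers the fuel, like the ammonium, but has no albumin, which might be my missing pyruvate or broth. So my count may be low, and I'd be wrong to record it as the line's limit. I can't predict how low, or borrow the peroxide explanation, since albumin's action here hasn't been tested.

What is known is narrower. Single pluripotent cells spread thinly through Matrigel in this medium can die even with Y-27632, and albumin given with it can lift survival to around that with 10% CloneR. Other labs report mixed outcomes, so I need my own numbers.

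I'll add 1% serum albumin, 100 mg per 10 mL, for the first 24 hours, keeping both inhibitors. Triplicates will go beside our original medium and CloneR, and I'll base the forecast on 100 × colonies / cells seeded in each.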